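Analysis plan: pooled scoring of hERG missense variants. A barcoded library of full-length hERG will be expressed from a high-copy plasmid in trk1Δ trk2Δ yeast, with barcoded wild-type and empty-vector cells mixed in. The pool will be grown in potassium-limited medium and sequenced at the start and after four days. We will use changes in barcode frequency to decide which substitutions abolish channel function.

Scores from a quick selection at 1 mM KCl would make working variants look as dead as empty vector. hERG lowers the potassium requirement only modestly, so rescue needs about 5–10 mM. Because results differ between laboratories, we will first grow wild type and empty vector separately in the selection medium across 0–100 mM KCl, with close spacing from 5 to 20 mM. We will select just below the concentration at which empty vector starts growing, provisionally 7.5 mM, and interpret barcode changes only if wild type clearly outgrows empty vector.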